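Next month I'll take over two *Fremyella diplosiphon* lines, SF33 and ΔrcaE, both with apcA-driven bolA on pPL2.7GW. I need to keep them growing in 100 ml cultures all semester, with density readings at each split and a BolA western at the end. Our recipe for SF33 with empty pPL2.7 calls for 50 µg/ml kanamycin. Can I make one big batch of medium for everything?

Make separate batches, because that recipe will lyse both bolA lines. They grow and overexpress at 3.5 µg/ml kanamycin for SF33 and 6 µg/ml for ΔrcaE.

Death can be delayed by a few passages, so centrifuge a little culture at each split and inspect the liquid for leaked blue or pink pigment. Bring the western forward, with an empty-vector lane, to verify expression at these doses. Also try untransformed cells in each medium, and keep tabs on plasmid retention if they multiply. Start SF33 at 3.5 and ΔrcaE at 6 from day one.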